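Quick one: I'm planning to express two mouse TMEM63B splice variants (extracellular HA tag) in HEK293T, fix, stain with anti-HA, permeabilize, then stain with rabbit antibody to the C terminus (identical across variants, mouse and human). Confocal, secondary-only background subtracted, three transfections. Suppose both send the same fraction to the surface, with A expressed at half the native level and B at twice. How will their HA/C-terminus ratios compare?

The two antibodies count different populations. Anti-HA, applied before permeabilization, sees only your tagged protein at the surface. The C-terminal antibody sees all the tagged protein plus the cells' own human TMEM63B, since the epitope is identical. Secondary-only subtraction won't remove that endogenous signal, because it comes from specific primary binding, and at your expression levels it is a large part of the denominator.

Take the native HEK293T level as 1 and the shared surface fraction as f. For A, the HA signal is proportional to 0.5f and the C-terminal signal to 1.5, giving f/3. For B, they are 2f and 3, giving 2f/3. Repeating the transfections will just reproduce that bias.

To recover the real comparison, subtract the C-terminal signal of mock-transfected cells stained with both antibodies, or use TMEM63B knockout cells. As planned, B's ratio will be about twice A's, even though the two variants reach the surface equally well.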